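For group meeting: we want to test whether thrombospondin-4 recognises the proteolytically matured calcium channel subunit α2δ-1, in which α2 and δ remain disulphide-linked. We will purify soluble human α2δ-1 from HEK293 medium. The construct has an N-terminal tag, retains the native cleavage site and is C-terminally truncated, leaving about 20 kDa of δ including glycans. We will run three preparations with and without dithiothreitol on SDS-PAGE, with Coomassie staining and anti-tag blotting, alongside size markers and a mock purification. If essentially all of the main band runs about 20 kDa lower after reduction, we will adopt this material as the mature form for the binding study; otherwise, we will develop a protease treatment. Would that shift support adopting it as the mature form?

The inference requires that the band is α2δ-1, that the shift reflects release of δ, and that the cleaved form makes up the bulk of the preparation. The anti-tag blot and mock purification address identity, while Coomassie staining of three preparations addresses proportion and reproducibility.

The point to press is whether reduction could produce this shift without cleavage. A gel measures mobility, and opening internal disulphides can change that without removing any mass. The usual change is a slowing, so textbook reasoning would favour cleavage. On limited evidence, this protein is an exception that only experiment could have revealed: truncated α2δ-1 secreted by HEK293 cells tends to be mostly uncleaved, yet its band can drop by around 20 kDa in dithiothreitol. Why it does so is not understood.

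The planned controls cannot separate that behaviour from maturation. Retaining the native site only makes cleavage possible, the N-terminal tag marks the large species in either case, and replication would reproduce an intrinsic migration anomaly faithfully. Even movement of the entire band is compatible with a preparation dominated by precursor.

The two explanations do differ in where the C-terminus ends up. I recommend probing reduced and unreduced lanes with an antibody to the retained δ sequence, stopping the run while small products are still on the gel. Strong δ signal in the reduced main band would identify uncleaved protein, even if a faint small band accompanied it, and would call for the protease treatment. The material should be adopted only if essentially all of that signal moves to the small fragment. The shift alone is insufficient.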